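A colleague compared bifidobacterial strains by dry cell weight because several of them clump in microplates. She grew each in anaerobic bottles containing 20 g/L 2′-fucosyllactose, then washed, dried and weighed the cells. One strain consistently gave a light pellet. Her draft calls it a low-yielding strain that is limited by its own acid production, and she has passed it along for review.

Neither conclusion follows yet, because every bottle contained 2% sugar. Biomass can decline at higher oligosaccharide concentrations, sometimes to little more than half its peak. A balance registers that loss just as a photometer does.

She should prepare bottles at 2, 4, 6, 8, 10, 15 and 20 g/L, keeping volume, inoculum and medium strength equal. Biological triplicates should run for about 72 hours, alongside a known utilizer and no-sugar and lactose controls. She can then plot dry weight per litre against concentration and repeat the best condition independently. The shortfall is 1 − (yield at 20 g/L / peak yield). Her draft should give both yields with their concentrations and say whether the label survives. The decline has little documentation across strains and media, so her own curve must decide.

That curve also tests her explanation. A simple acid ceiling would make yield level off as sugar rises. If yield falls, she should measure starting and final pH and leftover sugar, run a matching lactose series, and try another supplier before naming a cause.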